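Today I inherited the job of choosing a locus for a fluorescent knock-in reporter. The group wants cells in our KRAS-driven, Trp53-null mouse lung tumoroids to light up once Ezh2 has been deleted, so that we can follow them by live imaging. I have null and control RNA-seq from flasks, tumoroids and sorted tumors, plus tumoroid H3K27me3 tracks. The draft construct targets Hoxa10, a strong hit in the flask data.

That reporter would probably stay dark. Hox induction is a monolayer response in this model, whereas null tumoroids keep enough H3K27me3 at Hox promoters that I should expect silence. I need a locus that responds where we will image it. I'll compare genotypes within each system, take genes rising in both tumoroids and tumors (log fold change above 0.5, FDR below 0.05), and keep those whose peaks shrink by half or more. Foxp2, a lung-lineage gene, is my first candidate. I'll check its absolute counts before ordering anything.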